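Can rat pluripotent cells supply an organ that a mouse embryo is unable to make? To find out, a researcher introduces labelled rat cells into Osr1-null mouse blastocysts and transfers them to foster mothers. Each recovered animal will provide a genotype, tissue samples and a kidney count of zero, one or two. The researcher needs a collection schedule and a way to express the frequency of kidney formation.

Observing a rescue requires both kidney formation and survival. Formation takes roughly 30–40% rat cells in the tail, yet embryos carrying that much apparently do not outlive E14.5. Later counts can thus read zero even when complementation worked.

It follows that you should dissect at E13.5, measure tail chimerism by flow cytometry and plot kidney number against it. Locate your own threshold on this plot, since the supporting evidence is sparse. On each side, calculate the proportion of live null chimeras bearing kidneys. Obtain later differentiation by culturing the rudiments.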